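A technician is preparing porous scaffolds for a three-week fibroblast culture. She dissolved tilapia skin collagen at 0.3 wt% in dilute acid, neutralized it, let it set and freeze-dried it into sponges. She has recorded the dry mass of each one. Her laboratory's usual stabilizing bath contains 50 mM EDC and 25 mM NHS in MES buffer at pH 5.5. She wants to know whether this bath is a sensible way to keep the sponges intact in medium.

The usual bath is a sensible choice. Its NHS:EDC molar ratio of 0.5 becomes a problem when dissolved, acidic tilapia collagen is gelled directly and the EDC dose must set a particular stiffness. Chemical crosslinks then create the whole network, and a ratio of 0.1 gives more regular control.

These sponges, however, were neutralized, set and dried before meeting any crosslinker. Their network already exists and needs only to be stabilized, so a recipe for gelling a solution gives no reason to change the procedure.

Wet the sponges thoroughly in MES buffer, removing trapped air so that the reagents can reach the interior. Dissolve the EDC and NHS just before use, because EDC hydrolyzes in water. Immerse the sponges in a consistent volume of bath per unit dry mass, and agitate gently for about four hours at room temperature. Wash them repeatedly to remove leftover reagents and by-products. Finally, keep a spare sponge in medium at 37 °C to confirm that it holds its shape for the culture period.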